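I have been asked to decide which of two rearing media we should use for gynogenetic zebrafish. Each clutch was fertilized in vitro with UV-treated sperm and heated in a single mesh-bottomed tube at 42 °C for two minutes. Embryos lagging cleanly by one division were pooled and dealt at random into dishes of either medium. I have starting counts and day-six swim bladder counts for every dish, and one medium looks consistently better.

A hasty ranking could credit a medium for health that really came from the stage at which the eggs were heated. That happens when groups are shocked at different points in the first cell cycle. Eggs caught just after pronuclear fusion fare better than those heated slightly earlier or later, even if all stall cleanly.

Could that separate my groups? Each clutch went through the bath together, and the embryos were randomized afterward. Both media therefore received the same mix of heated stages, apart from chance. I can make the usual paired comparison.

For each clutch and medium, I will divide the larvae with inflated swim bladders by the embryos originally assigned, keeping the dead in the denominator. I will subtract one medium's fraction from the other's within each clutch, then report the mean difference and its confidence interval, with clutches as replicates.

If the interval supports a useful advantage, I will recommend that medium. This decision needs no staining series or new shock times.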